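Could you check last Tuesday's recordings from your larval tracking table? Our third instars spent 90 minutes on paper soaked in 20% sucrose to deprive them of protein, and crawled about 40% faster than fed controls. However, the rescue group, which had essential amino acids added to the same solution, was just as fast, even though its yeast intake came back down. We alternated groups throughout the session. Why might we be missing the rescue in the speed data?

I don't have a tracking table or access to your recordings, but my best guess is that your larvae are thirsty. At about 0.6 M, 20% sucrose can draw water out of them, which can speed up crawling. Amino acids would satisfy protein appetite, bringing yeast intake down, while leaving the solution at least as concentrated. If your fed controls stayed on food, both fast groups also shared wet paper and extra handling. Alternating groups makes session drift unlikely.

To check, give half of each sucrose group 15 minutes on water-soaked paper, then compare with fed larvae and those left on sucrose. If speed returns to fed levels without protein, that points to water balance. Until then, don't attribute the speed to protein hunger.

Alternatively, speed may recover more slowly than appetite, or need nutrients your mixture lacks. Amino acids could also suppress feeding without restoring nutrition, so check the pH and confirm ingestion with blue dye.

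Split your existing tracks into runs and pauses, minute by minute, with speed in body lengths per second. Fewer pauses and turns would suggest searching, while a difference that fades early would suggest handling.

Next time, put every group on paper with identical transfers and brief rinses, since soaking could erase the effect. Compare sucrose alone, sucrose with amino acids and sucrose with yeast, at both 5% and 20%, alongside your usual fed controls. Aim for six plates each, treating plates as replicates.

If only yeast restores speed, suspect other nutrients or food cues. If 5% removes the increase, suspect osmotic stress. If everything on paper stays fast, switch to agar diets with and without protein, and try a four-hour treatment.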